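What does a sample do between one step and the next?

After DNA has been copied by the polymerase Dpo4, the mixture may be cooled so that another enzyme can digest leftover single-stranded primers. But the polymerase still works. It extends primers that pair in the cooler tube, making double-stranded by-products that escape digestion.

Semen collected from Senegalese sole nearly always carries urine. A few minutes spent undiluted, while someone measures the volume, cost the sperm motility and storage life, probably because the urine activates them too early.

The chemistry differs, but in each case the material keeps changing after the worker regards it as ready.

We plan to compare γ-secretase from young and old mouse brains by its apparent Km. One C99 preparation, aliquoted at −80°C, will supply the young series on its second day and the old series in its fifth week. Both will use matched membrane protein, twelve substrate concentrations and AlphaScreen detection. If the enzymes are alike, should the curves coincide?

The two series inherit unequal waits, and an unstable ingredient departs further from its original state the longer it is held.

| Case | Interval | Change | Cost |
|---|---|---|---|
| DNA | Digestion | Primers extended | Contaminated product |
| Semen | Measuring | Probable activation | Lower motility |
| C99 | Frozen storage | Probable aggregation | Unreliable low points |

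Both plateaus may be strong, but expect more scatter, lags or steps at low substrate in the later series. Aggregates of Aβ, possibly with C99, probably link the beads and add signal. The evidence is qualitative and gives no direction for the Km error, but substrate age could pass for an effect of mouse age.

Use C99 immediately after elution, neutralization and quantification, with both groups side by side. Even a week is not a proven safe limit. Because synthetic Aβ doesn't reproduce the fault, dilute actual low-substrate reactions in series, and require their dilution-corrected concentrations to agree within replicate error.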